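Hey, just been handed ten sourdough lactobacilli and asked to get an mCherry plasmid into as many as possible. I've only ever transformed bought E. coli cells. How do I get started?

Use electroporation, trying one protocol on all ten before optimizing. First check that the plasmid's origin and promoter work in lactobacilli, and find the antibiotic concentration that stops each strain, usually 5 to 10 µg/mL for erythromycin or chloramphenicol. Borrow L. plantarum WCFS1 as a positive control.

Grow 50 mL without shaking at 30°C in MRS with 1% glycine, which weakens the wall, to an OD600 of about 0.5. Any F. sanfranciscensis will want maltose, fresh yeast extract and a pH near 5.6. Wash three times in ice-cold 0.5 M sucrose with 10% glycerol and resuspend in 0.5 mL.

Pulse 50 µL with 0.5 to 1 µg of salt-free plasmid in a chilled 2 mm cuvette at 2 kV, 25 µF and 400 ohms. Immediately add 1 mL of medium with 0.5 M sucrose, recover for three hours, and plate everything on selection, including a no-DNA control. Incubate anaerobically for two to five days.

Confirm colonies by PCR, and give cells a few hours in aerated PBS before checking fluorescence, because mCherry needs oxygen to mature.

Expect only some strains to work initially. For the rest, try plasmid from dam/dcm-negative E. coli, since restriction is a common barrier, then vary the glycine and voltage, or switch replicons.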